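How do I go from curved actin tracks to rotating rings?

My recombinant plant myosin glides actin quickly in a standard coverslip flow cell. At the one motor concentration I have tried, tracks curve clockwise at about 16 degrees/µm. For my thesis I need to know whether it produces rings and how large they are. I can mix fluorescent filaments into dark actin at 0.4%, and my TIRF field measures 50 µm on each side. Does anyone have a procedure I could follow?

Your most important setting is the amount of actin on the glass. You want about 15 filaments/µm², within the 5–20 range where straight-gliding actin begins to move collectively.

It is natural to assume that more filaments mean more collisions and therefore more rings. However, they start out streaming along the direction you pipetted, and have to bend away to make rings. Extra actin seems to lock in those streams long before the glass saturates. Overshoot severalfold and you may wait over half an hour for scattered rings, possibly none in view.

First, titrate the myosin upwards with sparse actin until curvature levels off. The corresponding circle has diameter 115/κ µm, with κ in degrees/µm. Your present value gives about 7 µm, and rings will probably be larger.

Second, introduce roughly 2.4 µM dark filamentous actin with your tracer, without ATP. Let it bind and flush out the excess. Skipping the flush and including ATP with dense actin favours prolonged streaming. Slow pipetting is a reasonable but untested precaution. Skip methylcellulose, which can destabilise rings from 0.5% upwards.

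Third, count the tracers. Density equals count/(area × labelled fraction), so your target is 15 × 2,500 × 0.004 = 150 per field.

Fourth, start filming as you add ATP and continue for 15–20 minutes, keeping the laser low to limit bleaching. Rings can appear within a couple of minutes, but some fall apart, so measure after ten. Readers with slow myosins may need 60–90 minutes.

Finally, verify that the rings remain stationary and turn clockwise. Roughly one filament in ten going backwards is fine. If you get only streams, cut the actin and check your flush. If you get only lone circlers, increase it.

These figures lean heavily on one motor, and the minimum workable density is unknown. Compare a few loadings yourself, especially after changing motor, filament length or additives.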